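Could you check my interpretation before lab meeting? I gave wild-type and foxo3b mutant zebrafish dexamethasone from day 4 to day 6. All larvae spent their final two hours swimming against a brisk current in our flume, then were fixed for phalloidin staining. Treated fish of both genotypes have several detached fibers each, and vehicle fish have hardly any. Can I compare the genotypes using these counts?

Detached fibers appear when contraction pulls harder than weakened muscle can bear. Larvae resting in dishes may never pull that hard, so they can stain normally after dexamethasone and need an hour awake at 39 °C to expose their fragility. Yours were working against a current until fixation, and your treated wild types already show damage, so added heat is unnecessary. Use the counts you have. Provided scoring was blind and both genotypes swam comparably, sort the larvae into severity classes and run a chi-square test, or an exact test if counts are sparse.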